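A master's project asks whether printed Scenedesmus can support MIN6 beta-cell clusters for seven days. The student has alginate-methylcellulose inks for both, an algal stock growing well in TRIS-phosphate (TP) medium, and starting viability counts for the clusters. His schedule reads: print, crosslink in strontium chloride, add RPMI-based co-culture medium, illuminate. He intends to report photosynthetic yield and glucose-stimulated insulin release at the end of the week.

**Which change to the schedule matters most, and why?**

He should insert a five-minute TP soak immediately after crosslinking. Going directly from strontium to RPMI-based medium can cause the algae to die over several days, and neither compatible ingredients nor a normal initial appearance rules this out. With the soak, he can expect roughly normal photosynthesis after recovery. With a momentary rinse, he should expect to lose most of it. The reason is unknown, so he cannot count on a buffer wash doing the same job.

**What should his complete procedure be?**

Beforehand, he prepares TP using 0.75 g/L sodium nitrate instead of ammonium chloride, which would harm the clusters. His co-culture medium is RPMI and TP at 3:1, with serum, other supplements and algal trace elements all at full strength. It contains 100 µg/mL ampicillin and no penicillin/streptomycin, which damages the algae.

He prints an algal ring close around the clusters with as little contact as possible, then crosslinks for ten minutes in 70 mM SrCl₂. He removes that solution, promptly submerges everything in TP, and times five minutes before exchanging it for co-culture medium. Incubation is at 37 °C and 5% CO₂ under 590–660 nm red light at about 100 µmol photons/m²/s, because constant white light can kill most of the beta cells.

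**How can he confirm that it works in his hands?**

The evidence extends to only one strain in blended medium, so he needs soaked and unsoaked constructs alongside algal controls housed in TP. On days one, four and seven, he notes greening and calculates Y(II) = (Fm′ − F)/Fm′ from steady fluorescence in the light (F) and maximum fluorescence during a saturating pulse (Fm′). A weak early yield calls for a dissolved oxygen reading, as matching the controls can take four to seven days. He should also count live and dead beta cells with and without soaking, since a few survivors can produce an acceptable stimulation index.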